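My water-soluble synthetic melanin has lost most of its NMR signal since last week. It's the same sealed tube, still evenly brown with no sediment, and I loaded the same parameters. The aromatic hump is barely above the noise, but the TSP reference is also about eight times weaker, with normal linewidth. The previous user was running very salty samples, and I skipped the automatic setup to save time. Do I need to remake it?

No, keep it. The TSP dropped too, which points to the measurement, and the probe is probably still tuned for those salty samples.

1. Tune and match with your tube in, then lock and shim.
2. Recalibrate the 90° pulse and reset the receiver gain.
3. Run a few scans and compare the TSP signal-to-noise with last week's, allowing for its growth with the square root of the scan count. If it's back, the melanin should be too.

If it's still weak, check the tube depth and compare the scans and pulse power actually recorded in both datasets. Then run the facility's sensitivity standard, and call the manager if that's low too. Only suspect the sample if TSP recovers and the hump doesn't.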